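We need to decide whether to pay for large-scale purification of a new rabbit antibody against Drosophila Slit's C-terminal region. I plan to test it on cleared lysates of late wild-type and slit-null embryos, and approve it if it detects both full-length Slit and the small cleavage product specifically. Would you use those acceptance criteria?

Requiring the small product could fail a good antibody. Certain embryo extracts rarely give a Slit-C band even though Slit is cleaved. Laboratories differ on this, so test your lysate with established antibodies to both ends: anti-Slit-N at 1:50,000 and C555.6D at 1:100. Compare the C-terminal antibodies near both 40 and 80 kDa.

If C555.6D finds the fragment, require yours to find it too. If Slit-N is the only fragment detected, drop that requirement and approve purification provided your antibody's full-length band disappears in the nulls.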